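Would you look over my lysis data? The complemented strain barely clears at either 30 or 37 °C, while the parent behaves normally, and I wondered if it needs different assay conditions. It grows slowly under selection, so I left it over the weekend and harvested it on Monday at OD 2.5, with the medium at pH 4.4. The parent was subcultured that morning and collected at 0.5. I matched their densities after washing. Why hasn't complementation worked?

Your complementation may well have worked, but this comparison can't show it. You tested exponential parent cells against cells that had spent much of the weekend in stationary phase in acid. That can make walls more resistant and reduce autolysin activity, and matching the densities undoes neither. I'd keep the assay conditions and repeat with matched cultures:

1. Start fresh overnights of the parent, mutant and complemented strain. Ideally, use a parent and mutant carrying the empty vector, so all three grow in the same antibiotic.
2. Dilute into warm medium to about OD 0.05, starting the slow strain earlier. If it won't fit into a day, set up serial dilutions the evening before and pick one that is still exponential in the morning.
3. Harvest each at OD 0.5 and check that the pH values are similar. Include a weekend-old parent culture too, since poor clearing there would show that culture history is enough to explain your result.
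4. Wash identically and assay each promptly at your usual temperature. Plot percentage of starting OD for three independent cultures.

If the fresh complemented cells still lyse poorly, I'd check these in order:

1. Selection may be affecting the cells, especially if the empty-vector parent also lyses slowly. Drop the antibiotic for the final subculture, and plate with and without it to confirm plasmid retention.
2. The plasmid may be lost or mutated, which prolonged culture encourages if the insert is burdensome. Return to the frozen stock and sequence the insert and promoter.
3. Expression may be wrong. Check any inducer requirement and look for the product by western blot, or by zymogram if it is a wall hydrolase. If overexpression is slowing growth, use a weaker promoter or a single chromosomal copy.

If the construct is intact and expressed but still doesn't rescue, look for a polar effect or second mutation in the original mutant.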